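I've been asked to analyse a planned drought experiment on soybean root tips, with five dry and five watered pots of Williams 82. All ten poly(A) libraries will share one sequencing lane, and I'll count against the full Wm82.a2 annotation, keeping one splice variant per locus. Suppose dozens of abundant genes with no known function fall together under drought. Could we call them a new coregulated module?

The obvious worry is a difference between sequencing runs, but a single shared lane disposes of that.

What bothers me is taking agreement among measurements as evidence of coordination. Measurements also agree when they are repeated readings of the same thing under different labels. One shift then appears many times over, and stricter statistics won't help, because every reading faithfully reports it.

My labels are gene identifiers, and the thing being read repeatedly could be the ribosomal RNA that survives poly(A) selection. If dry roots happened to give libraries with less of it, every model collecting those reads would drop in step. We would announce a drought network on the strength of one variable, possibly just carryover.

Wm82.a2 does contain dozens of ribosomal DNA segments listed as genes. They can clear significance, fold-change and abundance cutoffs as a block, and dropping splice variants leaves them in place. I need to identify and count them separately before interpreting anything.

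Blank descriptions won't tell me which they are, so I'll compare the transcripts with nuclear and organellar rRNAs, starting at 90% identity over 100 bases. I'll also calculate each library's rRNA fraction, f, counting each read once. After normalization to mRNA, flagged models should shift by roughly the between-group ratio of f/(1−f). Then I'll remove them, renormalize and retest, considering as module candidates only the survivors that don't track f within groups.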